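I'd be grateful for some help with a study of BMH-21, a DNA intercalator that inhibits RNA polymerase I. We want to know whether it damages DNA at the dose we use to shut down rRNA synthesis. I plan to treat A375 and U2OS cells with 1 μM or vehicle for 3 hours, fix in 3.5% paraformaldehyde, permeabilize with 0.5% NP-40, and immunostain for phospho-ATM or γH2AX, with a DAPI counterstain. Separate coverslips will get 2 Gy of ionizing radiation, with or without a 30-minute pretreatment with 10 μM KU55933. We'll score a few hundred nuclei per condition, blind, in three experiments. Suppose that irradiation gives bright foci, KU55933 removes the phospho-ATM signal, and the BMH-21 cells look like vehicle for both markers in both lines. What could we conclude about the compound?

Let's ask how broken DNA could give us blank nuclei. An intercalator alters chromatin, so BMH-21 might conceivably suppress the signalling we are reading. But it would have to silence both ATM autophosphorylation and H2AX phosphorylation almost completely, in two lines, even though DNA-PK and ATR can also phosphorylate H2AX. Partial suppression would leave dimmer foci, and intercalators that do break DNA, such as doxorubicin, give strong γH2AX. Masking is therefore unlikely at 1 μM. Irradiating a BMH-21-treated coverslip would check it directly, but our interpretation needn't wait for that.

Could we simply lack sensitivity? Foci form within minutes, so three hours is ample, and with the drug continuously present we would expect ongoing breakage to remain visible. Our 2 Gy control makes very roughly 50–80 double-strand breaks per cell, and scoring hundreds of nuclei should reveal a small fraction of that. KU55933 confirms that the phospho-ATM signal depends on ATM activity.

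We can conclude that 1 μM BMH-21 for three hours causes no detectable ATM or γH2AX damage response in either line. That is good evidence that it shuts down rRNA synthesis without appreciable double-strand breakage. The claim does not extend to longer exposures, higher doses or lesions that these markers report poorly.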